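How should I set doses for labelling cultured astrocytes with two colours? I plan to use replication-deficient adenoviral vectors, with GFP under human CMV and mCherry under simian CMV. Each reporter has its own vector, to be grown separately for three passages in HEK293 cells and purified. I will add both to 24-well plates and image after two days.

Best answer: Two related promoters and repeated genome copying bring recombination to mind. Related sequences facing the same way on one molecule can delete the DNA between them, probably through short conserved patches. Human and simian CMV in tandem can do this at only about 61% identity, nearly removing the upstream gene in three passages, so that titre overstates its dose. That is why tandem designs should pair CMV with something unrelated, such as EF1α.

Your genomes each carry just one of those promoters, so neither reporter lies between repeats. Dose by infectious titre as usual. Titrate each stock, try a few multiplicities and mixing ratios, and take the lowest dose that gives clear labelling in healthy cells.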